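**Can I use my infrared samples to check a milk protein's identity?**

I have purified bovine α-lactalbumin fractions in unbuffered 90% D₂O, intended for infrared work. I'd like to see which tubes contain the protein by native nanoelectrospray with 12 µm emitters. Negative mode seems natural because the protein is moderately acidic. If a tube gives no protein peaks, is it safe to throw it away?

No. With wide emitters and unbuffered water, that much D₂O can strongly suppress negative-ion signals even from moderately acidic protein, so your best fraction could look empty.

If you must stay in negative mode, use emitters of about 1 µm. They give resolved peaks from isolated protein in nearly 90% D₂O, with some extra adducts. Also compare with an H₂O aliquot, keeping everything else identical. A loss much greater than isotope broadening explains means the solvent is interfering.

For simply sorting tubes, switch to positive mode and choose from those spectra.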